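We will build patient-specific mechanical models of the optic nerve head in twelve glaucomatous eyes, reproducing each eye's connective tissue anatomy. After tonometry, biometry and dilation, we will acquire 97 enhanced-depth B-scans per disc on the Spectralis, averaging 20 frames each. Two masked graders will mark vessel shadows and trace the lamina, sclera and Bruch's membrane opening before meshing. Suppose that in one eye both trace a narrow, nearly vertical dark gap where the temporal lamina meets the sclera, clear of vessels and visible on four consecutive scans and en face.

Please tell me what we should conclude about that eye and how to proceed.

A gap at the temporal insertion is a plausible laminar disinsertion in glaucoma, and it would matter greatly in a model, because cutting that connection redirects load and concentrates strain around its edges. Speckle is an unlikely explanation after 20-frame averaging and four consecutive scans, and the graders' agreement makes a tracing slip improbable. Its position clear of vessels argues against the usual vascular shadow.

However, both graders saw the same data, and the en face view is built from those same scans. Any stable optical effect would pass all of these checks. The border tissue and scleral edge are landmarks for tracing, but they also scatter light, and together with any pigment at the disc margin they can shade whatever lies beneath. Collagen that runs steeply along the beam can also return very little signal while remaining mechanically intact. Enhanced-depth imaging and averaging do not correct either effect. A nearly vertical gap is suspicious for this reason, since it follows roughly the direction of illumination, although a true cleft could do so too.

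Would another scan on the same instrument share a blind spot with the first? It would still record a single polarization component, and birefringent collagen can shift returning light out of that component. Limited experimental evidence indicates that this can draw a convincing vertical cleft beside intact sclera; the stated findings alone would not reveal it. Such a band needs no vessel and survives averaging. It appears to be an occasional cause, but a gap that stays put when the beam is tilted could still be one.

This eye therefore has a suspected disinsertion, with a birefringence artifact not excluded. Hold its mesh and obtain a dense volume on an instrument that records two orthogonal polarization channels. Confirm that the band is visible in the conventional-style image, then view the identical slice with the channel intensities summed. Filling in means the insertion should be modelled intact, while persistence with shadowing excluded supports a detachment. The other eleven eyes can continue.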